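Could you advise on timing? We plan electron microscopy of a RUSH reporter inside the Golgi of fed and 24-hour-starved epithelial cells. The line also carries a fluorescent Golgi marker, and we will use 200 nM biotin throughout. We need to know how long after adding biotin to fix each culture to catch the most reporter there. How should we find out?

Starvation fragments the Golgi, which worries most people, but your marker will identify the pieces.

Your interval does combine a trigger with the transport that follows, and anything slowing the trigger can masquerade as slower transport. Starvation may delay biotin uptake or unhooking, which is why even several lagging RUSH cargoes cannot prove a general export defect. That mistake, though, requires attributing the delay to a particular step. You need only the total wait, and any slow release will also occur in the dishes you fix.

Run an ordinary RUSH time course in each medium, at your planned biotin dose. Image about every minute, measure reporter intensity within the marked Golgi in roughly 20 cells, and fix each culture at its own peak time.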